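How much does a molecule's position say about its identity?

On blots for glutamate chains added by the enzyme TTLL11, an unknown protein runs between the two tubulins. It stays modified by mutants that bind microtubules poorly, so reading the whole region as tubulin exaggerates their activity.

On a size-exclusion column, a six-subunit protein can elute where a four-subunit one should, because shape and dissociation matter as well as mass. A published four-subunit structure then seems confirmed. Both measurements give different things the same address, and the familiar one is assumed.

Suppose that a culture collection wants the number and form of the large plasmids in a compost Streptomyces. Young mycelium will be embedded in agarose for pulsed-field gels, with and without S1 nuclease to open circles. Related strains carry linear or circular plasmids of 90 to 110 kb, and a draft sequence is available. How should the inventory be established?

These candidates could also share an address. A circle held in the untreated well may, after S1, run with a linear plasmid. The band would be credited wholly to the linear form, as the blot's signal is to tubulin, and the circle would go unlisted. For this strain, that is a possibility to test.

Regard a band at one position in both lanes as a minimum of one plasmid. Hybridize both lanes, including their wells, with a probe specific to each candidate replicon, looking for signal that S1 shifts from well to band. Since certain circles band without treatment, also cut each apparently linear plasmid once, far from its presumed ends. Accept linearity if it yields two shorter fragments, and record a circle if it yields one of full length.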